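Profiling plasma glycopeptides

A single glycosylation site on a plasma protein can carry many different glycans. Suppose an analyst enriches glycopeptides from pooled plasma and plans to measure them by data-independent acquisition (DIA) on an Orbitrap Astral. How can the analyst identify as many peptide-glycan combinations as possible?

The customary approach uses a library built from data-dependent runs, but FragPipe 22.0's default glyco-N-DIA workflow drops nearly half of the identifications along the way, possibly by exporting only UniMod-listed glycans. Whatever is dropped becomes unsearchable.

Searching DIA directly in Byonic finds about twice as many matches. Acquire 3 Th windows across m/z 955–1655 at 30% normalized collision energy. Search plasma proteins, deriving up to two precursors per scan from MS1. Accept matches that pass a 1% peptide false discovery rate in at least two of four replicates.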